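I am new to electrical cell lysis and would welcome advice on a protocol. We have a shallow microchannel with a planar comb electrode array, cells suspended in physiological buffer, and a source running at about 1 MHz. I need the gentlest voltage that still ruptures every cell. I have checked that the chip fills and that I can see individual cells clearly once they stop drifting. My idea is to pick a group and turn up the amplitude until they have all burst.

Your chosen group might outlast a voltage that works perfectly well on a moving stream. Under these conditions cells are repelled from strong fields, an effect called negative dielectrophoresis. Left at rest, they retreat from the electrode edges to the safer centres, and waiting longer risks killing them by heat instead. Keep them travelling across the edges and compare what goes in with what comes out.

Choose a pump rate equal to the channel's cross-sectional area times a speed of 1–2 mm/s. Establish steady passage of intact cells, then switch on at your highest amplitude. Allow several transit times, each being channel length divided by speed. Look for a busy inlet and an outlet free of moving cells, with no build-up between them. Turn the signal off to see cells return.

Work downward about a volt at a time, cooling between attempts, until some get through. Record the last fully effective setting, and repeat at other speeds, because the answer rises with flow. Track outlet temperature, reject anything close to 50 °C, and check collected liquid for survivors.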